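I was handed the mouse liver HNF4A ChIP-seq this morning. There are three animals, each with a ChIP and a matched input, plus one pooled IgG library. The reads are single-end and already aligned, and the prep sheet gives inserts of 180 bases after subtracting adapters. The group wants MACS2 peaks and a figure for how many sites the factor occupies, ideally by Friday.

My first impulse is to pass in the input and report whatever comes out. But that assumes a control can only remove peaks. MACS2 tests against the larger of the genome-wide rate and the local rates. Without a control, the local rate comes from 10 kb of surrounding ChIP. With one, it comes from the control, so wherever my input dips below the true ChIP background, an ordinary bump could pass. Friday's number could be several times too high.

I therefore need three runs per animal: input, IgG and no control. I'll hold everything else at `-g mm -q 0.05 --nomodel --extsize 180`. Fixing the length matters because a short automatic estimate can multiply the calls all by itself. Every list gets the same blacklist filter.

Then I'll tabulate counts and overlaps, watching for a control that raises the total severalfold. I'll repeat at `-q 0.01`, where a collapse would tell me that many calls are marginal. These are mice, so the human genome-size comparison doesn't apply.

Most of my time should go into the disputed peaks. I'll split the calls into those shared and those unique to each run, because excellent shared sites could carry a pooled quality check. For each group, does the summit rise clearly above the flanking ChIP coverage? Is the HNF4A motif more common than in random regions matched for length and GC content?

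If a control's additions are mostly flat and lack the motif, I'll take the no-control calls and strike out sites with an obvious matching pileup in the control. If it mostly clears artifacts or contributes convincing sites, I'll keep it. The evidence behind this worry is narrow, and weak peaks aren't proven false, so I shouldn't prejudge the outcome.

Before annotating, I'll check that familiar targets such as Apoc3 survive. The group gets all the counts, along with my reason for choosing one list.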